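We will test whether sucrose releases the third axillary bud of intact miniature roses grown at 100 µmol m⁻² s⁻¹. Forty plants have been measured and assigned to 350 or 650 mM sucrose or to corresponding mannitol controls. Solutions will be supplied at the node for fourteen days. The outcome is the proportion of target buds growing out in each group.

Each dose will be compared with its control using rachis-fed plants only. Cotton wicks, even when shielded from drying, can accumulate crystals at 300 mM sugar or higher, risking a false negative.

We will remove all but the basal leaflet pair from the third leaf and immediately immerse its cut central stalk in 1.5 mL of full-strength solution, replenished as needed. On day seven, we will recut it by 0.5 cm and resubmerge it. Because delivery beyond day eight is unverified, tube weights will be tracked against evaporation blanks, and stalled uptake will prompt recutting.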